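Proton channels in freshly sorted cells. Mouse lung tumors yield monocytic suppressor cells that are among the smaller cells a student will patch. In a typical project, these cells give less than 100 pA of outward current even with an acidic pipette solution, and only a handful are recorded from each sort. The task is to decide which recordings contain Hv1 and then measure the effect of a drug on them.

Convention demands long steps and near-Nernstian tail reversal, but leak biases such small tails toward zero reversal, and valid cells get rejected. Use two-second ramps from −60 to +150 mV instead. Subtract from each sweep a line fitted between −60 and −30 mV, and read the remainder near +145 mV. Accept stable cells whose current shrinks reversibly on bath acidification. Compare the fraction remaining in drug with time-matched vehicle, then confirm roughly 75% inhibition by 200 µM ClGBI. Since altered gating can mimic block on ramps, examine the drug with steps in sturdier cells.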